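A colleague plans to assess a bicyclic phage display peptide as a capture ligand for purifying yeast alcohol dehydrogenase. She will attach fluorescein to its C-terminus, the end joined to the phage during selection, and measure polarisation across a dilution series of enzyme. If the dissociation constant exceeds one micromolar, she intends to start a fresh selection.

The stopping rule needs changing. An end that tolerates phage may still be a poor place for fluorescein, with apparent affinity some hundred times worse than with the opposite end labelled. Only one peptide, against E. coli PBP3, underpins this warning, so her ligand may be unaffected. She should add the N-terminal conjugate to the same plate and, before rejecting the hit, measure it unlabelled by surface plasmon resonance. Much tighter binding there means keeping the peptide and relocating or redesigning the label. She should restart selection only if the unlabelled peptide also misses her cutoff.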